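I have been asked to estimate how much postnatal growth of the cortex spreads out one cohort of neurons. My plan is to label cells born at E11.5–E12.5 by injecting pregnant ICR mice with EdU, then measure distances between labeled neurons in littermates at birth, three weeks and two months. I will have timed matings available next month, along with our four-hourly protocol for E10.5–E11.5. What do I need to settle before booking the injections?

Two of my three ages require pups that have been nursed, so survival has to set the schedule. My instinct is to shift our protocol forward a day, since each pulse marks only cells copying DNA within a few hours and I want few gaps. But in ICR mice, that protocol brings somewhat more than half of the pups to adulthood at E10.5–E11.5, whereas frequent injections at E11.5–E12.5, probably on the same schedule, leave almost all stillborn or abandoned. I might learn this only a week after injecting, with no growth series left to measure.

Why would one day matter so much? The likely explanation is that the accumulated EdU or handling is less well tolerated on the later day, although differences between batches of dams or their care could also account for it. I don't need to resolve that to choose. Fewer injections at the same dose reduce both drug and handling, and the lighter schedule does yield adults.

So I will date each pregnancy with noon on plug day as E0.5. I will weigh each dam and give four intraperitoneal injections of 15 mg/kg, six hours apart, starting at noon on E11.5 and finishing at six the next morning. For a 40 g mouse, that is 0.6 mg each time. A single E12.5 pulse would be easier, but four label several times more neurons in the newborn subplate.

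I won't assume that I have marked every cell. I will use the same schedule for all three ages and compare spacing within that labeled cohort.

If we add E10.5–E11.5, it gets its own dams, with six injections of 15 mg/kg four hours apart and an allowance for losing about two pups in five. For the present job, I am putting four injection times on the calendar.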